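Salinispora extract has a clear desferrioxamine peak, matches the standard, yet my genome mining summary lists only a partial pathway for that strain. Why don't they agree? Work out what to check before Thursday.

Trust the peak. Most likely the pathway is complete and the summary understates it. In antiSMASH, the similarity score reflects how many genes in a reference cluster have matches, so a working Salinispora cluster can look partial against a Streptomyces reference. The next possibility is a cluster split across contigs, followed by a missed gene call or a sequencing frameshift, particularly in a nanopore-only assembly.

Open the region itself today and look for desA, desB, desC and desD, and for a contig edge warning. Then search the four Streptomyces coelicolor proteins against your whole assembly with tblastn, which bypasses the annotation. This should take about an hour.

Four full-length hits together mean nothing is wrong. Hits at the ends of different contigs indicate an assembly break, and you can order the pieces against a complete Salinispora genome. An intact but unannotated gene just needs adding, while an apparent frameshift needs checking against the reads.

If a gene is still missing, map the raw reads to the des cluster from S. tropica CNB-440 or a closer relative. Even coverage means the assembler dropped it. If there is none, confirm that extract and genome came from the same stock, and run solvent and medium blanks to exclude carryover from your standard. Book that instrument slot now so it fits before Thursday.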